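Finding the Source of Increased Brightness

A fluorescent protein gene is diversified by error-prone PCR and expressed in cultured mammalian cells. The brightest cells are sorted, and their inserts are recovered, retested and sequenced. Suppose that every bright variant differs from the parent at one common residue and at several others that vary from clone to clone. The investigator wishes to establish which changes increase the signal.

The common change may be neutral. A scarce template variant can dominate a library through amplification or cloning bottlenecks, acquiring different companion mutations along the way. The parent's sequence therefore does not establish frequencies before sorting.

To estimate these, sequence about four random clones from the unsorted library. A change that also occurs there is probably background, and attention should move to those that distinguish the bright variants. Absence from so small a sample does not prove rarity. Confirm each candidate, including the common change, by introducing it alone into a verified parent.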